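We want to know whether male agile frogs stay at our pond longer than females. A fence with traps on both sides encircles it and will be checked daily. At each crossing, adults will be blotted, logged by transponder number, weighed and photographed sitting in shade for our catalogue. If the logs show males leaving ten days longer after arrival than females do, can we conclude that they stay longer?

The usual objection is that calling males are easier to find, but your fence intercepts both sexes whether they call or not.

Repeated portraits of a lumpy animal with folded limbs can cause another problem, since shadows and concealed markings make one individual look like two. When software matches frog photographs, that loses recaptures, and the cure is to hold the frogs underwater with their legs drawn back.

This requires identity to be read from the image, however. Yours comes from a transponder, so no shadow can separate an arrival from its departure. Provided that the difference is clear against individual variation, conclude that males stay longer at this pond, and take the photographs as planned.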